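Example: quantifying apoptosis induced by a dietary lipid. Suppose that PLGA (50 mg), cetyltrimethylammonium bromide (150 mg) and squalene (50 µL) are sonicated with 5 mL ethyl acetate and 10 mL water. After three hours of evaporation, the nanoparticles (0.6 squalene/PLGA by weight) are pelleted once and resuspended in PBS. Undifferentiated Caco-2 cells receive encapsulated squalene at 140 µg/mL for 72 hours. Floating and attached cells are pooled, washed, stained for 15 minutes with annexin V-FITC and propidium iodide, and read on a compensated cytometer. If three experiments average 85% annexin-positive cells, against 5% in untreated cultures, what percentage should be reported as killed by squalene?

Annexin V binds accessible phosphatidylserine, whether it is exposed during apoptosis or reached through a damaged membrane. Propidium iodide reports membrane leakage. Neither identifies the cause, and untreated cultures lack every ingredient of the formulation.

The PLGA carrier is one candidate, but the dose corresponds to about 230 µg/mL polymer, which Caco-2 cells generally tolerate. It is unlikely to explain such extensive death.

Cetyltrimethylammonium bromide (CTAB) is much more serious. This cationic detergent disrupts membranes and mitochondria, and it was added at three times the polymer mass. Assuming full polymer recovery, complete carryover would give about 700 µg/mL in the culture. Pelleting removes much of it, but leaves both trapped liquid and detergent adsorbed to the particles. Even 1% carryover gives roughly 7 µg/mL, or 19 µM, enough to cause extensive death over 72 hours. Particles containing no squalene could therefore readily give the same 85%.

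No percentage can be reported as killed by squalene. The result is an increase of 80 percentage points in annexin-positive cells caused by the whole formulation, most likely through residual CTAB. Attribution requires identically processed squalene-free particles at a matched dose, ideally with residual CTAB measured in both. If those blanks also kill most cells, subtraction will not rescue the comparison, and the particles should be remade with a milder stabiliser, such as polyvinyl alcohol, and retested.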